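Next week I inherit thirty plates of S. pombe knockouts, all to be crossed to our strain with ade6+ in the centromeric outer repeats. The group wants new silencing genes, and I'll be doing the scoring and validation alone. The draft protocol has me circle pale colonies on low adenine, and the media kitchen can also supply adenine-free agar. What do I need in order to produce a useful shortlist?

I need the adenine-free agar. Circling pale colonies would nearly double my validation work for no extra known genes: strong mutants show up either way, but middling growth is richer in known silencing genes than middling colour. I'll sort both readouts into four grades and keep the two strongest for growth. The share of known genes per grade will test my readout and cut-off, and mild mutants must make the list. Unless those shares point to colour, I'll go with growth and confirm candidates by RT-qPCR of the native repeats.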